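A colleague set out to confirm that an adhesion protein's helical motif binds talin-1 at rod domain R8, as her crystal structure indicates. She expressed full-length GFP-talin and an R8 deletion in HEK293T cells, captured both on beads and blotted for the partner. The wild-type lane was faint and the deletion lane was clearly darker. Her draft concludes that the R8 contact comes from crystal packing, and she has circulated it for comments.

This blot does not overturn the structure. Talin is largely autoinhibited, and R8 lies near the R9 contact that restrains the head. Deleting R8 could expose other rod bundles whose combined binding exceeds what was lost, making wild-type a misleadingly low reference. Test R8 and other candidate bundles as short fragments, and check that removing the partner's motif abolishes the increase. If both tests succeed, infer additional sites. Opening is only a plausible explanation until you examine an independent activating mutation with and without the deletion.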